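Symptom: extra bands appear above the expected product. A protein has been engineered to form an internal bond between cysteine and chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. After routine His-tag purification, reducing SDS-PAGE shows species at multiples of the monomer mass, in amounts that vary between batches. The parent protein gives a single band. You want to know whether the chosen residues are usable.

Possible cause: The combination of a His tag and nickel purification can lead to linked chains even with well-chosen residues. Redesigning immediately may waste a good site and reproduce the fault.

Remedy: Retest the same site with no tag encoded, since later cleavage may come after the damage.

1. Add a TAA stop upstream of a C-terminal tag, or delete the tag sequence.
2. Purify by ion exchange suited to the protein's isoelectric point and stability. For myoglobin, use SP Sepharose in 20 mM potassium phosphate, pH 6.0, with a gradient from 10 to 500 mM NaCl.
3. Discard fractions containing truncated chains, concentrate the rest, and keep it near pH 8.5 overnight.
4. Exchange into neutral buffer and repeat the gel with the parent and tagged samples.

If trouble persists: Remove leftover dimer by size exclusion. If acrylamide or vinylsulfonamide monomers remain open, as shown by a 57 Da gain with iodoacetamide, try chloroacetamide before relocating the staple.

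Confidence: The evidence is sparse and comes from one protein, so rely on your side-by-side gel to confirm the diagnosis.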